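Blood extracts shaken with dichloromethane can show only about half their oxidized glutathione when read against unextracted standards. A little solvent probably stays dissolved and slows the measuring enzyme. Generally, a substance present in samples but missing from standards can suppress signal and masquerade as a difference in amount.

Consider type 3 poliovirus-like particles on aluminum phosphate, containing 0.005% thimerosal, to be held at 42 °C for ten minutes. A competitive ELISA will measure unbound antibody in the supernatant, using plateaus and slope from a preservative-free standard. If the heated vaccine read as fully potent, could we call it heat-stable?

We could not. Sample and calibrator enter the detection step in different liquids, and any inhibition goes uncorrected. Thimerosal corresponds to the dissolved solvent, and binding on the coated plate to the enzyme reaction. The error runs the other way, however, because less color here means more antigen. A damaged vaccine could look intact.

Thimerosal stays in the supernatant and can lower the curve's top and alter its slope, apparently by acting on coating antigen or antibody. Keep an unheated portion of the same formulation, preservative included, at 4 °C, and dilute both identically. Fit the heated sample with that reference's plateaus and slope. Percent remaining is then 100 × reference EC50/sample EC50, where EC50 is the nominal concentration at the curve's midpoint.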